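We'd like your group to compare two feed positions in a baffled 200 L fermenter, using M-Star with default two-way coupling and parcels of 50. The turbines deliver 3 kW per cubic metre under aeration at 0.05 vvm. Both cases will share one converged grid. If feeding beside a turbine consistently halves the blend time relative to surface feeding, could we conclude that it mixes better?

A grid artefact is the customary objection, but your shared, converged grid answers it. The parcels also give me brief pause, since merging many force sources into one can understate their total push. M-Star's square-root default does this, and in a pilot airlift it costs about half the circulation at your parcel size unless the coupling exponent is raised to 1.

For that to matter, though, bubbles must supply much of the motion. Your gentle aeration contributes on the order of ten watts per cubic metre, against three thousand from the turbines, whose action isn't parcelled. Run the comparison with the usual settings. Such a result would support choosing the feed position beside the turbine.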